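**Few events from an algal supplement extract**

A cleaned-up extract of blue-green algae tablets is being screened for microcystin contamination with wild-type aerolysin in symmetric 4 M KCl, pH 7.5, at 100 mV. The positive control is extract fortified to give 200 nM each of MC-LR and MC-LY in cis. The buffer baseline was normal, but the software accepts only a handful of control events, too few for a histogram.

**Check first.** Open the raw trace before increasing the spike. Two-level blockades and long stretches without a return to baseline suggest overload.

**Likely cause.** Aerolysin catches microcystins readily and releases them slowly. MC-LY can jam it at just 50 nM, particularly at low voltage. An occupied pore yields few countable events, so a stronger spike makes matters worse.

**Remedy.**

1. Replace the cis solution and recover an open pore, or form a new one.
2. Dilute the control at least eightfold in recording buffer, bringing MC-LY to 25 nM or less. MC-LR alone can be run at about 50 nM.
3. Switch to 160 mV for controls, samples and references, since MC-LY lingers too long at 100 mV.
4. Once blockades have one level and clear, gather over 500 per congener across at least three pores. Less than one event per second is acceptable.

**If it persists.** These working concentrations are not established for tablet extracts. Run a dilution series of unfortified extract to see whether its own contents block the pore.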